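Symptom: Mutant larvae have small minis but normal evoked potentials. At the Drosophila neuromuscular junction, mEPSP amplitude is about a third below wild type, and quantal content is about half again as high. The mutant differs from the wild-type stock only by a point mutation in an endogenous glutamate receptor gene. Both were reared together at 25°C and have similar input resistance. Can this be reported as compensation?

Yes. This pattern can mislead when larvae carry a muscle Gal4 driver, which can shrink minis and raise quantal content by itself, especially near 30°C. Such animals need a driver-only baseline. These larvae differ only at the receptor gene and carry no added driver, so the matched wild type is the correct control. Calculate mean EPSP divided by mean mEPSP for each junction and compare the genotypes as usual. Quanta at two-thirds of normal size, released in 1.5 times the number, give an unchanged EPSP. Report full compensation.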